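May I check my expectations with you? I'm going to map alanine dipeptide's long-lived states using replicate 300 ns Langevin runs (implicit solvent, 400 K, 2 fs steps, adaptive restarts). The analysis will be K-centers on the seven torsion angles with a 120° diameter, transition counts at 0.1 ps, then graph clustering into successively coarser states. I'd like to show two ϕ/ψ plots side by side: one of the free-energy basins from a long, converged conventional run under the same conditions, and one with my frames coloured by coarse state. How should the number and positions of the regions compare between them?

The main thing I'd weigh is what the other five torsions contribute, since they describe two peptide bonds and three methyl rotors. They will multiply your microstates, but your final grouping depends on transitions, so cells that exchange quickly get merged again. The peptide bonds should stay essentially trans, and the two cap methyls spin on roughly picosecond timescales or faster. To hide the major basins, these motions would have to outlast the backbone transitions, and the cap methyls are too fast for that.

The alanine methyl is the closest competitor. With a barrier of roughly 3 kcal/mol, it should hop about every ten picoseconds at 400 K, which is much faster than crossing to positive ϕ but may rival exchange between the extended and helical regions. At intermediate levels it could give several labels to one backbone basin. Its three orientations are equivalent, however, so those copies would occupy the same patch of the plot without creating or moving a basin. If you see intermingled colours, check that torsion and merge its symmetry-related copies.

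The 120° diameter is also coarse, but the major basins are separated by roughly that much or more in ϕ or ψ. Assuming your distance respects periodicity and bounds the difference in each angle, I'd expect ragged boundaries and perhaps merging of close neighbours such as C5 and polyproline II, while the main divisions survive.

You should therefore see essentially the same few regions in the same positions: the extended region near ϕ = −160° to −70° and ψ = 150°, the right-handed helical region near (−70°, −40°), and one or two minor regions near ϕ = 60°, depending on the force field. The number of colours will fall as you coarsen, probably ending with negative versus positive ϕ, so state which level you show. Compare locations rather than point densities, because adaptive restarts overrepresent rare regions.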